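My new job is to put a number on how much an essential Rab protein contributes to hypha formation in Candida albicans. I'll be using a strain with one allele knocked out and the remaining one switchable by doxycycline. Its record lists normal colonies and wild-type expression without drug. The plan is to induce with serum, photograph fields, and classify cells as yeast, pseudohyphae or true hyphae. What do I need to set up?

The natural first move is to split one culture, dose half and compare percentages. I might get a striking drop and never learn that the undosed half was already impaired. With ARF2, this arrangement gives normal growth and expression but only around a third of the usual frequency of true hyphae. One gene doesn't tell me what my Rab will do, but it does mean the strain record can't clear it.

So the wild-type parent goes into every induction. I'll also integrate the Rab gene into the conditional strain with 1 kb of each flank, supplying its own promoter and terminator. That makes three strains, each with and without doxycycline. I'll titrate for less transcript with nearly intact growth. Untreated spots at 42°C and on Congo red and calcofluor white are useful extras, but the hyphal counts decide.

I'll read the undosed slides first. If they match the parent, my control stands. If they differ without rescue, I'll recheck the strain and constructs. If the extra copy rescues, I'll count that shortfall as Rab function and plot both conditions against wild type.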